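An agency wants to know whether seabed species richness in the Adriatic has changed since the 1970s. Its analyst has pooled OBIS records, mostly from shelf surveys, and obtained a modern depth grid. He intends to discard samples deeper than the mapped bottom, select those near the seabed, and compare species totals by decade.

**1. How could his preparation distort the trend?**

It may discard something like half the depth-bearing records, especially on the shelf, and leave a set with very few benthic entries. Whole stations vanish together, so decades with different recording practices could lose different shares of their species.

**2. Which screening should precede the comparison?**

He needs two tests with separately stated results. A coarse test excludes samples reported below a contour, such as 500 m, but positioned on its shallow side, and usually removes very little. A fine test takes sample depth minus grid depth, both positive downward. Given depth accuracy t, values from −t to t are benthic, lower values are planktonic, and higher values are held unclassified. He should keep those held records and tabulate them by decade and source.

**3. When is a trend believable?**

It should persist as t changes and when held records of known seabed species are included, allowing for sampling effort. Heavy losses are not found everywhere, so he should first measure them in a random draw from each decade.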